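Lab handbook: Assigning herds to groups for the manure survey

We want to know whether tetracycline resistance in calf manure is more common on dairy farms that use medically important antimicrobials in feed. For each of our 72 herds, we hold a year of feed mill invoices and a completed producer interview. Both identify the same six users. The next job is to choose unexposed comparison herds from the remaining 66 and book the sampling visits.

Labelling all 66 herds unexposed could put users in the comparison group and blur a real difference in resistance. Premixes sold by veterinarians bypass the mill, and producers may leave them out of interviews, so both sources can miss the same farms.

1. Obtain prescriptions and sales records from every practice serving each herd, because these cover the missing route. Include handwritten prescriptions and older ones still valid, which a routine export can omit.
2. Trace each prescription to a mill delivery, a veterinary sale or no purchase. One that looks unfilled may have been filled at the clinic.
3. Ask producers specifically about outbreak treatments and veterinary products added to feed or milk, since buying a drug does not prove it was fed.
4. Exclude from the unexposed group any herd with a purchase or reported use of these drugs in any source, because prescriptions also have gaps. List unfilled prescriptions separately.

Until then, six is a minimum. The real count could be about double, but that estimate rests on thin evidence, and only the records can show which herds to move.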